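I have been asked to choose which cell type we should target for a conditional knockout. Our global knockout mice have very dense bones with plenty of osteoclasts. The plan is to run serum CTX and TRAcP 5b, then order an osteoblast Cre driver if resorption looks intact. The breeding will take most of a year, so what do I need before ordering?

I should test the osteoclasts on bone slices before choosing a driver. Dense-boned Snx10-deficient mice can have about 2.5 times normal CTX while their osteoclasts barely resorb in culture, so serum could send me after the wrong lineage. Dividing by TRAcP 5b might also mislead, since one defect may impair both resorption and TRAP secretion. I'll differentiate equal numbers of knockout and wild-type precursors, from spleen in both if bone fills the marrow, and compare pit volume per osteoclast. If only the knockout cells dig poorly, I'll target osteoclasts first.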